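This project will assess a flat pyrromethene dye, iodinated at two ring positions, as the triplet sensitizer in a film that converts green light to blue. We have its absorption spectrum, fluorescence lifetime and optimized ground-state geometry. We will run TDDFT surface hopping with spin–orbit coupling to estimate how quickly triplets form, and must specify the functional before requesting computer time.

Triplet populations arise through spin–orbit coupling, which here is tiny between low ππ* states. Their strong partners are iodine lone-pair (nπ*) charge-transfer states, roughly 2 eV above S1. B3LYP can fit absorption while putting these over 1 eV too low, inflating mixing, which scales as (coupling/gap)². We will therefore extend an ADC(2) reference until the nπ* and C–I σ* states appear, match states by orbital character, and reject functionals that badly underestimate either kind. Candidates will include M06-2X and BHLYP. The trajectories will retain the strongly coupled upper states.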